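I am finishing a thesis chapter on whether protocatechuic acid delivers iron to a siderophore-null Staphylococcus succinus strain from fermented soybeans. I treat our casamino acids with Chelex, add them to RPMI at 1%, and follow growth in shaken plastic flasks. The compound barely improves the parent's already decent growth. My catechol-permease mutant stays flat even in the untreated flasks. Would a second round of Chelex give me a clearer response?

More Chelex may miss the cause. The resin strips metals, but casamino acids can also contain catechol-like organic ligands. Any that remain could collect trace iron and feed the parent through its permease, explaining both your high baseline and your flat mutant. How often lots do this is unknown.

First, compare washed cells of both strains in RPMI with and without your supplement, each with and without roughly 20 µM FeCl₃. Add no protocatechuic acid. A supplement-dependent parent advantage that iron abolishes suggests a background ligand, which you should confirm by complementing the permease. If iron fails to close the gap, look for another fault.

Next, drop the supplement. Should iron-replete yield be too low, add just enough purified amino acids. Verify that neither strain grows well unaided, that iron rescues both, and that a known usable catechol rescues the parent alone.

Finally, repeat your flasks and take the difference in blank-corrected OD with and without protocatechuic acid. Claim permease-dependent delivery if deletion reduces that difference and complementation restores it.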